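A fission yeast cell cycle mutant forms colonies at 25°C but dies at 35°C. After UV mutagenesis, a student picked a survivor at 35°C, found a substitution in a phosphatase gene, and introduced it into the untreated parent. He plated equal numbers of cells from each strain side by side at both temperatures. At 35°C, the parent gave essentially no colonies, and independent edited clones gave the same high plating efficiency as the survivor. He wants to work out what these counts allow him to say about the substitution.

A cell founds a colony only when its essential functions exceed a minimum, so colony counts can hide improvements that stay below that minimum. The appropriate test follows from this fact.

1. As a simple model, let F(T) be the parent's remaining function at temperature T, and let M be the minimum for survival. F falls as T rises. The parent dies at 35°C because F(35) is below M.

2. Let the substitution add an amount s, and let any other UV-induced variants add b. Selection guarantees only that F(35) + s + b exceeds M. The effects need not really be additive for the argument to hold.

3. Editing the untreated parent removes b and leaves F(35) + s. If the survivor depended on b, this sum falls short, and a real suppressor gives an almost empty plate.

4. Slight cooling raises F and can bring the sum above M. When an edited strain falls short of the original survivor, one therefore lowers the temperature in 0.5°C steps until the parent begins to survive, and compares the strains at every step.

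5. This student's edited clones already plate as efficiently as the survivor at 35°C. Thus F(35) + s exceeds M, and the shortfall in step 3 has not occurred. A temperature series is unnecessary for establishing causality.

He can proceed with the ordinary analysis. For each strain, he divides colonies at 35°C by colonies at 25°C, correcting for any difference in dilution. He reports that ratio, with its variation among replicate cultures, for the parent, the survivor and each edited clone. Agreement among independent clones makes an accidental change during editing an unlikely explanation. His counts support the conclusion that the substitution is sufficient to reproduce the rescue at 35°C.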